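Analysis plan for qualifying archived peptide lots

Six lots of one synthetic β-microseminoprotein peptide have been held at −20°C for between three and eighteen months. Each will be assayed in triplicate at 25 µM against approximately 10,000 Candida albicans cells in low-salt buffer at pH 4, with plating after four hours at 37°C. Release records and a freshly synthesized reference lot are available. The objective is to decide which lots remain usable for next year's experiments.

Each lot will be tested alone and premixed with 25 µM EDTA, because a buffer-only comparison can reject usable peptide that is reversibly inhibited, probably by trace calcium. The primary outcome will be percent killing, 100 × (1 − peptide-plus-EDTA colonies / EDTA-only colonies). The fresh reference will set the pass mark. Lots passing either way will be retained, with any EDTA requirement labeled. Rejection will require repeated failure, including with 50 µM EDTA against its own control, while the reference kills and EDTA alone does not.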